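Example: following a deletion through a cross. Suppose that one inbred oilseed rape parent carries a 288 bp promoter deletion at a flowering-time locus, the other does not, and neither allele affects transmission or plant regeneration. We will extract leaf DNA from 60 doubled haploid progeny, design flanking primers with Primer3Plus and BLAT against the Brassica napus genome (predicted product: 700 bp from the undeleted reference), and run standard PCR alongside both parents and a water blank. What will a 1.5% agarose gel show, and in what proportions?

Let's subtract first: 700 minus 288 gives 412 bp, easily resolved from 700 on 1.5% agarose. Each doubled haploid comes from one gamete, so we expect homozygotes, with either allele equally likely.

Simple PCR genotyping assumes that the primers see one locus, as they usually do in a diploid. Oilseed rape has A and C subgenomes plus older duplicates, so could we amplify another copy? Both primers would have to match it well, at a workable spacing. Promoters tend to diverge more than coding sequence, and our BLAT check should reveal such matches, making this unlikely for a pair with one predicted product. The deletion parent also tests it, since a second locus would add a band alongside its 412. Even then, scoring the presence of the 412 bp band would normally preserve the ratio.

So we expect one 700 bp band from the undeleted parent, one 412 bp band from the deletion parent, and no product in the blank. Each progeny line should show one parental band, with no heterozygotes, in a 1:1 ratio. That means about 30 of each, with splits out to roughly 23:37 being ordinary sampling variation.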